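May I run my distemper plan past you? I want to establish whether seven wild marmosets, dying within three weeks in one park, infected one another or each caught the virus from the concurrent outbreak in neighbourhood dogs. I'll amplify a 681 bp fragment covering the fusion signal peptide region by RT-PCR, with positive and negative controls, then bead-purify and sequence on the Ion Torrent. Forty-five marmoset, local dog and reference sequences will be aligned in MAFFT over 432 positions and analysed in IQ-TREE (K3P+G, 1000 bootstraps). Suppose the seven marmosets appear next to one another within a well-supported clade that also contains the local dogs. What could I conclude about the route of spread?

What catches my eye is 432 positions set against three weeks. The signal peptide region is variable enough to distinguish distemper lineages, but does it change fast enough to trace individual infections? At roughly one substitution per thousand sites per year, you'd expect about 0.4 changes a year in that alignment, or 0.02–0.03 along a transmission chain in three weeks. Even a rate several times higher would usually give none.

So the marmosets and many local dogs will probably be identical or nearly so, whether the virus crossed once or seven times. Identical sequences can be drawn next to one another in an arbitrary order, and the bootstrap support you describe belongs to the clade including the dogs. Even a substitution unique to the marmosets could reflect repeated infection from one unsampled dog.

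You could conclude that the marmosets carried the same strain as the local dogs, consistent with spillover from that outbreak. You couldn't say whether they then infected one another, and the tree alone wouldn't establish the direction of spread.

I'd use the Ion Torrent for tiled whole genomes, about 15.7 kb, from all seven and as many contemporary dogs as possible. Marmosets falling into separate dog subclades would support multiple introductions, while one exclusive cluster would favour a single source. Even genomes will gain only about one change over that period, so you'll also need onset dates, social group membership and dog access to the park, and the route may still remain unresolved.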